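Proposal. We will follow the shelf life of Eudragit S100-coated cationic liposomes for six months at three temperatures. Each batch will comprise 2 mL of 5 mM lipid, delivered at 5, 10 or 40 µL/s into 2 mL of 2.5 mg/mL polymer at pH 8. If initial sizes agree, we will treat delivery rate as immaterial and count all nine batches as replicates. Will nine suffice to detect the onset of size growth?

Review. The replicate count depends on what goes into storage, and all nine batches are made by feeding particles gradually into a bath that reverses their charge. In such a process the earliest arrivals can become sticky partners for the latest, even with plenty of coating material present.

These deliveries take from 50 seconds to nearly seven minutes, so vesicles already made negative by S100 will probably bind incoming positive ones in every batch. The starting sizes could agree closely and all be too large. You would then spend six months following material that had aggregated on the first day, and its broad distribution could obscure the early growth you want to detect. More replicates would not remove that bias.

Please schedule a pilot first, because equal results at slow rates can mean equal aggregation. Compare replicate batches at 10 µL/s, at 250 µL/s (eight seconds) and as one rapid injection. Add liposomes to polymer and stir at 1000 rpm for 30 minutes on ice. Rank them by size and polydispersity against uncoated vesicles, and look for clusters by electron microscopy. If these persist, vary S100 both downward and upward, as scarce polymer causes aggregation but a larger dose is no sure cure. Then fix the best reproducible method and calculate the number of storage batches from its variance.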